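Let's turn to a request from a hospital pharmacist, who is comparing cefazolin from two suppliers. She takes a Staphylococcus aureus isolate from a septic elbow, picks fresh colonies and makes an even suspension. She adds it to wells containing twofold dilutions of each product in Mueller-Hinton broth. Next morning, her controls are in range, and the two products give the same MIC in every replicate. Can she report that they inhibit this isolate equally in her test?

S. aureus forms aggregates in synovial fluid, and they enlarge for as long as you wait to add drug. Shake 10^5 CFU/ml in that fluid and you can expect 5–30 µm clusters at around 6 hours, then visible clumps by around 9. Either can occur in an infected joint, and they may respond differently. If you were modelling treatment there, you would dose at each size, checking the timing under your own microscope because laboratories get mixed results.

Now, what is in her wells? It is broth, and the antibiotic was there when the evenly suspended cells went in. The organism came from an elbow, but this assay includes no joint fluid and no growth period before exposure. There are no preformed aggregates whose size she must choose.

So she reads the plates as usual, taking the lowest concentration without visible growth as the MIC. Her controls pass and her replicates agree. She can report that both products gave the same broth MIC against this isolate, with no further experiment.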